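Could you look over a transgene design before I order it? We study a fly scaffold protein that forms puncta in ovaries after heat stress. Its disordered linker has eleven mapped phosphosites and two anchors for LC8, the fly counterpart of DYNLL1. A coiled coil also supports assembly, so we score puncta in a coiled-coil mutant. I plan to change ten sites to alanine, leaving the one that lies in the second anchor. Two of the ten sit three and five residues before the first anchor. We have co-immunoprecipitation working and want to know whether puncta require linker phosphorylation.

Keep those two upstream sites unchanged in your main transgene. LC8 recognises a three-residue anchor but grips about eight residues, mostly on the upstream side. An alanine five residues before the anchor can therefore loosen binding whether or not phosphate matters. With the coiled coil disabled, a partial loss could remove puncta and look like a requirement for phosphorylation.

1. Mark both complete binding footprints. Use a structure if you have one. Otherwise, include each anchor, at least five residues before its first position and a small downstream margin. Count doubtful positions as inside.
2. Build the main transgene with alanines only outside those footprints. That means at most eight sites. Inside them, do not assume that a conservative replacement or a change to the kinase-recognition residue is safe.
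3. Test the protected sites in separate transgenes. Change each alone, then the upstream pair, then all together, because small defects can accumulate across motifs. Keep the first motif entirely wild type in the construct that tests the second.
4. Compare every variant with the parent and a control lacking both anchors. Score puncta in the coiled-coil mutant, since an intact coil could conceal a defect. Quantify LC8 recovered per unit of scaffold, because a visible band can still represent too little binding.
5. Measure binding before and after heat stress, confirming that phosphorylation rises. If binding stays the same, a mutant's weaker binding probably reflects an altered contact. Check with unphosphorylated wild-type and mutant fragments in vitro, where lost phosphate cannot explain a difference.

If the main transgene forms puncta, the removed sites are dispensable for puncta, although it says nothing about those you retained. If any variant loses both puncta and LC8, you need further evidence before crediting phosphorylation.

Direct weakening is the likeliest explanation for such flanking effects, but the evidence is narrow, so the fragment check is worth doing for your fly protein.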